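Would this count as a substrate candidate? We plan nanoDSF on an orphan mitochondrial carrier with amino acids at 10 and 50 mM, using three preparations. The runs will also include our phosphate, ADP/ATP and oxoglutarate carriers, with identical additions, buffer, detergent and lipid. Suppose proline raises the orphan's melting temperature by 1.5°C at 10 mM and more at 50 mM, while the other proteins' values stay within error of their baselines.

Best answer: A modest rise with a neutral amino acid sounds like the glycine and alanine trap. For unknown reasons, those two can add about 0.5 to 1°C to a carrier's melting temperature at 10 mM without being substrates. But an effect of that kind is indifferent to what the carrier transports, so it should appear on carriers with unrelated substrates too. Your runs contain three, under identical conditions, and in your scenario none responds at either concentration.

So yes, read it in the ordinary way. The shift would be selective and would support proline binding. Report it with the uncertainty across preparations, list proline as a candidate, and proceed to the normal liposome assay to learn whether it is transported.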